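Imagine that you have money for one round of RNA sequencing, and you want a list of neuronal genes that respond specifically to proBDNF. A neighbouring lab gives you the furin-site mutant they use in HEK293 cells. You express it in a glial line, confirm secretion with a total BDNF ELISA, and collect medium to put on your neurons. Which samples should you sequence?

Hold off on sequencing, because your glia may cut what their cells left intact, filling your list with responses to mature BDNF. We know GDF15 R193A still yields mature-sized protein in Caco-2, conceivably through a second motif at residues 209–212. How often other proteins escape is unknown, so check yours.

Look along the whole precursor for arginines with two residues between them. Then blot medium from both hosts, with vector, wild type and mutant, and calculate mature over mature plus precursor. Proceed if the mutant's mature share is negligible in your glia. Otherwise, switch host or construct.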